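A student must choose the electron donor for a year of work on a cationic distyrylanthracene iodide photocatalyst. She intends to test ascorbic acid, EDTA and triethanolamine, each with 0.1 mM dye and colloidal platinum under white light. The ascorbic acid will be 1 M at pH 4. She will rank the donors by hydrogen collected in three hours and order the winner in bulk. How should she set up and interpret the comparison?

**1. Would an empty headspace show that ascorbate is a poor donor?**

No. At least one dye of this description stays dissolved at 0.1 mM in 1 M ascorbic acid and yields no detectable hydrogen, yet works with that donor once aggregated. Even so concentrated a donor fails to salt it out. Her ranking could therefore reflect which solutions assemble the dye.

**2. What should she add to the design?**

She should prepare paired vials for every donor. One receives 25 µL of 1 M sodium iodide per mL of final mixture, giving 25 mM, and the other receives equal water. She should mix quickly, skip annealing, and compare ultraviolet-excited glow, scattering and hydrogen. Iodide activates the known dye in ascorbic acid, while the pairs will show whether it helps in the other donors.

**3. Which values belong in the ranking?**

She should keep salt wherever it improves output. Where it does not, and the unsalted sample is dim and clear, hexafluorophosphate, concentrated sodium chloride or more dye is worth trying, though none is established for hydrogen production. She should order the donor that performs best once each has been tested with aggregated dye.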